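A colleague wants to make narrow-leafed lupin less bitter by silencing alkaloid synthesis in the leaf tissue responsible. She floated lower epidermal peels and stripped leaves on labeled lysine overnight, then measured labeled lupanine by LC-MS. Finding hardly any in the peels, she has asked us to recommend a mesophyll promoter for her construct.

Choosing a mesophyll promoter now could leave a major producer untouched. Isolated lupin epidermis loses nearly all its alkaloids within hours, so it can look inactive. She should feed labeled lysine through the petioles of whole detached leaves, peeling and freezing only at harvest, at 0, 6, 10, 18 and 24 hours. A source should tend to lead in both labeled lupanine and percent labeling. Before picking a promoter, she should measure labeled lysine to check for unequal delivery and confirm the site by biosynthetic gene expression in fresh tissue.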